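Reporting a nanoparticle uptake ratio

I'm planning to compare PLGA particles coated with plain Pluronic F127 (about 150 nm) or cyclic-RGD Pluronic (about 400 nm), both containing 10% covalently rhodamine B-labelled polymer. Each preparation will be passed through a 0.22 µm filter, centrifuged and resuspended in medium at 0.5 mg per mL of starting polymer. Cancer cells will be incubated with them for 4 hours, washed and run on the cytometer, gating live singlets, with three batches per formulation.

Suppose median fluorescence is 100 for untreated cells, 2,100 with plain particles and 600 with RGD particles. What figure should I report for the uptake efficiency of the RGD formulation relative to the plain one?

Subtracting autofluorescence gives 500/2,000, or 25%, but that measures relative uptake efficiency only if both sets of cells receive the same dose.

Filtration at 0.22 µm suits solutes and particles comfortably smaller than the pores. Your 150 nm particles should mostly pass, whereas rigid 400 nm PLGA particles will mostly be retained. Because you resuspend according to starting polymer, that loss goes uncounted. Recovering a quarter as much RGD material would explain the entire difference, and the loss could easily be greater. Whatever passes will also be the unrepresentative small end of the distribution.

The peptide or processing might alter brightness, but covalently attached rhodamine lies largely within the polymer, so a fourfold change is implausible.

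I wouldn't report an uptake efficiency from these numbers. The 25% probably reflects filter loss, and RGD uptake per delivered dose could even be higher than plain. Prepare the particles aseptically without that filter, or make both small enough to pass. Then measure size, recovered mass and fluorescence in the final suspensions, dose equally and correct for brightness. You will also need matched sizes to attribute any difference to RGD.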